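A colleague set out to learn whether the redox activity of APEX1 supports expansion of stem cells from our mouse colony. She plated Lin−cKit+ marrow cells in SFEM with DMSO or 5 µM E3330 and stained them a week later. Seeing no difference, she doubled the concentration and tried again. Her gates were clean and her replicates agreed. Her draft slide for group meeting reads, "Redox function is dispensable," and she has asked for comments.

The slide claims more than these cultures can show, because both attempts used SFEM. APEX1 redox activity supports basal interferon-response gene expression. In albumin-containing medium, cells differentiate quickly and secrete inflammatory cytokines that may make up for its loss. Doubling the drug left that environment in place.

She should split each marrow preparation between SFEM and albumin-free medium made from F-12, 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Each medium needs vehicle, 5 µM E3330 and, for confirmation, 2 µM APX2009. An APEX1 nuclease inhibitor provides a control that should impair both cultures.

She should then count absolute stem cell numbers on days 3 and 7 and compare log(inhibitor/vehicle) between media, paired by mouse. She should plan enough replicates to detect a loss of about half in PVA by day 7.

A difference would not prove cytokine compensation, because albumin may also bind the drug. Measuring free drug would help settle that. For now, her slide should read, "No expansion defect detected in SFEM."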